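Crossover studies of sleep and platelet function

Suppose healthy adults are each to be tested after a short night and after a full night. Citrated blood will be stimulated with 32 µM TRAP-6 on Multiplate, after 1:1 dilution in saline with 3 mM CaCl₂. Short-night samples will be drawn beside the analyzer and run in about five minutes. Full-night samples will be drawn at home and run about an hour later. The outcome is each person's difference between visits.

A quick subtraction would suggest that losing sleep suppresses platelets, even if sleep had no effect. With calcium diluent, citrated blood responds to TRAP about 30% less at five minutes than at 30. Using each person as their own control cannot remove this, because sample age changes along with the condition.

Calcium's familiar advantage belongs to rested blood. From 30 minutes onward, it adds about 20 units over plain saline. At five minutes it gives about 20 units less, while plain saline has already reached its 30-minute level. The course between those times is uncharted, so a 15-minute pause is not a dependable compromise.

Where tubes can be chosen, hirudin with plain saline gives the highest responses and an early dip of only about 10%, although timing should still match. A citrate protocol that truly requires five-minute TRAP readings should use plain 154 mM NaCl with reference values of its own.

Nothing in this crossover requires speed. Record each draw time, keep the calcium, and test at 60 minutes on both visits.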